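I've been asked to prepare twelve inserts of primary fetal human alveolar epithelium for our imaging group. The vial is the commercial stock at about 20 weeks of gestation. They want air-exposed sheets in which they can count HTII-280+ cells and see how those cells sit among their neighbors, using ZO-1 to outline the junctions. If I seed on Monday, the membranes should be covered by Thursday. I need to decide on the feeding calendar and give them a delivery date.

My first thought is to take the top medium off on Thursday, but a covered membrane isn't what they're asking for. They need type II cells, and those accumulate after the monolayer closes. They also become more numerous under medium than in air. If I lift on Thursday, I'll probably hand over a tidy sheet with fewer of the cells they want to photograph.

So the main job is to wait, with both chambers filled, for 7–14 days. In that window I can expect roughly one cell in ten to be HTII-280+. The numbers peak around day 14 and then drop, so I can't let the lift drift into a third week. I'll choose day 14.

Do I need to know why submersion helps? It could favor type II division, perhaps with the type I-like sheet underneath acting as a niche. Nobody has tested the alternative, that apical supplements turn the marker on in immature cells. I'd wait in either case.

For the setup, I'll coat with growth factor-reduced Matrigel and seed at 50,000–60,000 cells/cm². I need alveolar epithelial cell medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide for the whole run. I'll check those stocks before thawing, because submerged cells go spindly within about five days without the supplements.

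On day 14 I'll remove the apical medium and keep feeding from below for another 7–14 days. The type II population persists after a lift on that day, junctions look better developed and cellular phosphatidylcholine goes up. Some of that gain may come from the cultures simply being older, so I won't credit it all to air.

Then I'll fix, stain for HTII-280, ZO-1 and nuclei, and count positive cells per area and per total nuclei. I'm putting the lift on the second Monday after seeding and promising the inserts for day 21.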